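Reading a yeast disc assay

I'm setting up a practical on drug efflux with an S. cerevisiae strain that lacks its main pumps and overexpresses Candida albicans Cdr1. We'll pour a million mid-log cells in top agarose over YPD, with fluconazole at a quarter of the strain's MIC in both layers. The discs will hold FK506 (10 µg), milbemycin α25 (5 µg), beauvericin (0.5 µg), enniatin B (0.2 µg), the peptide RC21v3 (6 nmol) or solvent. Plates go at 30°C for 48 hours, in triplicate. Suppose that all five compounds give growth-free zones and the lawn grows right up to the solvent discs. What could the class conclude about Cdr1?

A cell in this lawn experiences brief warmth in the agarose, then settles into rich medium with fluconazole entering continuously. Cdr1 exports enough of the drug for growth to continue, as the lawn around the solvent discs confirms. Near a test disc, a second compound arrives over the next few hours. If export slows, fluconazole accumulates, ergosterol synthesis falls and division stops within a few generations, before visible growth forms. The pump-deficient host is far more sensitive than the overexpressing strain, so a quarter of the latter's MIC is ample.

The cell could instead be poisoned by the second compound alone. Beauvericin and enniatin B are ionophores, but 0.2 to 0.5 µg spreading into roughly a millilitre of agar gives less than 1 µg/mL, below the several or more µg/mL generally needed to inhibit yeast. FK506 is well tolerated on ordinary YPD, and the milbemycin and peptide amounts, roughly a few micromolar after spreading, are in the range for chemosensitisation. Concentrations are briefly higher beside the disc, but clear zones from toxicity alone are unlikely.

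FK506 also inhibits calcineurin, which helps a cell survive azole stress. That could make its zone cleaner, but mainly affects cells already suffering sterol depletion. At a quarter of the MIC, its established inhibition of Cdr1 is the likelier main cause.

The class could reasonably conclude that all five compounds sensitise the strain to fluconazole, consistent with inhibition of Cdr1-mediated efflux, and thus that this resistance can be reversed by chemically diverse compounds. A matching plate without fluconazole would demonstrate the point nicely, and should show little or no clearing. The zones do not establish binding sites or mechanisms, and their diameters cannot rank potency because doses and diffusion differ.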